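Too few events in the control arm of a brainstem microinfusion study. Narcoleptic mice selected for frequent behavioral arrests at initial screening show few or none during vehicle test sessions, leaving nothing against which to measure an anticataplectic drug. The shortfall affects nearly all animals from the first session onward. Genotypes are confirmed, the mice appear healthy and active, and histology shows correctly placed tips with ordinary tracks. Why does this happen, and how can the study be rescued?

Most likely the procedure is suppressing cataplexy. Pontine cannulation plus infusion shortly before recording can nearly abolish arrests, even after a week's recovery. Restraint, injector insertion and an unfamiliar tether may keep mice vigilant, whereas attacks favor relaxed, rewarding activity. The implant itself may contribute.

Record a night undisturbed in the home cage under the screening conditions. If arrests return, add tethering, mock infusion and vehicle on separate nights to find the culprit. If only vehicle suppresses them, check its pH and osmolality and reduce the volume. If they never return, allow another week of recovery and rescore the screening videos against consensus criteria.

Raise the vehicle rate before testing suppression, piloting these fixes because none is assured. Habituate for five to seven days, connect injectors well beforehand, and infuse remotely, about 100 nL over two minutes. Test early in the dark phase with chocolate. Should tethering remain the obstacle, infuse briefly and disconnect.

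Once vehicle sessions reliably yield attacks, use a counterbalanced crossover sized on that rate, and report the screening rate alongside. Otherwise consider intraperitoneal dosing, which usually preserves baseline arrests but sacrifices site specificity.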